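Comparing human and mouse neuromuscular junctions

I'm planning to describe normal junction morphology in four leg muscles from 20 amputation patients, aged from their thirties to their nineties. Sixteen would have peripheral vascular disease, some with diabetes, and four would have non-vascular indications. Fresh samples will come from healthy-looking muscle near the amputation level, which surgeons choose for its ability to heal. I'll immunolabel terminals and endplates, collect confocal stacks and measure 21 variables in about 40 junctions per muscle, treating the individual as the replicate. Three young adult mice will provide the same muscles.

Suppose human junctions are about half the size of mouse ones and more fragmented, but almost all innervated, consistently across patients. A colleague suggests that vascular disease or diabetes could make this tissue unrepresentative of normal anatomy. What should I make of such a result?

Let's start with what disease would have to do to produce this picture. Ischaemia and diabetic neuropathy can damage motor axons, and reinnervation can leave fragmented endplates, so full innervation alone doesn't prove health. But to explain our result, disease would have to halve junction size to a similar degree across patients with different illnesses, while leaving hardly any endplates vacant. We would expect such damage to be patchy and to vary with severity, with sprouting and partly occupied endplates. We are also sampling where perfusion is good enough for healing, away from the worst tissue.

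Then we have our four non-vascular patients. If vascular disease caused the difference, their junctions should be roughly twice as large as the others and look more like those of mice. Four people can't exclude a subtle effect, and their limbs may have suffered injury or disuse, but they should reveal a twofold difference. Consistency across patients means that they share the same small junctions.

We should also consider age, since we're comparing mostly older people with young mice, and mouse junctions fragment as they age. Here our age range helps. If patients in their thirties already resemble those in their nineties, ageing is an unlikely explanation for the main contrast.

So we can reasonably read this as a real species difference: human junctions in these leg muscles are normally smaller and more fragmented than those of young adult mice. We should answer the colleague by plotting each patient's endplate area, fragmentation and terminal–endplate overlap against age, marking vascular and diabetic status. We'd state the tissue source and allow that disease might shift finer measurements a little, but the study and its main conclusion can stand.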